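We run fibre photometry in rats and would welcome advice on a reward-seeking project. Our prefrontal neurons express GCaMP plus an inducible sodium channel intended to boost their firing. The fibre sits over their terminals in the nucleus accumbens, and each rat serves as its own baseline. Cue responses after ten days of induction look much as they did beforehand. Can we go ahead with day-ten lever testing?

Reserve some animals for electrophysiology first. Prolonged channel expression can leave terminal calcium looking ordinary despite near-total spike loss. That evidence comes from flies, so check your neurons.

At ten days, obtain somatic current-clamp recordings from expressing rats and similarly induced rats lacking the channel. Raise one-second pulses until control cells fire consistently, then compare sharp spikes at each amplitude, excluding broad depolarisations. Proceed only if the channel increases the count.

Your second choice is imaging prefrontal cell bodies and averaging every cell's ΔF/F, whether or not it responds.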